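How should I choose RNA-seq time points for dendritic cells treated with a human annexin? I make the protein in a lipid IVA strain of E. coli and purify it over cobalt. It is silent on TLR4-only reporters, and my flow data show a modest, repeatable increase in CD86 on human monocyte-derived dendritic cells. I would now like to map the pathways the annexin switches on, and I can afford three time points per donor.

What stands out is that your only check for bacterial stimulants was TLR4. Dendritic cells also sense lipoproteins through TLR2, and your strain still makes those. At any time point, you could be sequencing a response to contaminants.

Treat the annexin with polymyxin B resin first, since it can sharply lower this activity even in TLR4-negative material. Dialyze into 150 mM NaCl with phosphate at pH 7.4. Mix protein at 1 mg/ml with 200 µl resin per milligram, prewashed twice in endotoxin-free PBS, for 8 hours at room temperature. Remove the beads, sterile-filter and requantify. Support for this recipe is limited, so check recovery on a little first.

Then compare matched dilutions of treated and untreated annexin for 24 hours on THP-1 NF-κB reporters carrying extra TLR4, MD2 and CD14, alongside buffer, ultrapure LPS and synthetic lipopeptide. Don't substitute the parental line, which can pass the lipopeptide control while nearly missing your contaminants.

Choose time points once your working dose reads like buffer and still raises CD86 above an identically processed empty-vector preparation.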